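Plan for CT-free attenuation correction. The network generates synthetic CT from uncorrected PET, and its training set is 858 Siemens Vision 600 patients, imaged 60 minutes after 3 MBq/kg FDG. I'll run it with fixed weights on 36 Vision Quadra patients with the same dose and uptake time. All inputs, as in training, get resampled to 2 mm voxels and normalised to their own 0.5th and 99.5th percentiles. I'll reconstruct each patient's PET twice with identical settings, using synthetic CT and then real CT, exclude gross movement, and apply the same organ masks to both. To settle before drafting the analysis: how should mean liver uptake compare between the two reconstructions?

Mean liver uptake should agree closely between the reconstructions, since both use the same emission data, settings and masks. The scanner change could undo that if Quadra images looked unfamiliar enough for the network to misplace the body outline or mislabel tissue. However, the two scanners share crystal size and detector technology, with similar spatial and timing resolution. Dose and uptake time match, and resampling and normalisation remove differences in grid and scale. The Quadra mainly gives less noisy inputs. The liver is also large, nearly uniform soft tissue, so small local attenuation errors largely average out. Close agreement remains the expectation, with cohort means probably within a few percent.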